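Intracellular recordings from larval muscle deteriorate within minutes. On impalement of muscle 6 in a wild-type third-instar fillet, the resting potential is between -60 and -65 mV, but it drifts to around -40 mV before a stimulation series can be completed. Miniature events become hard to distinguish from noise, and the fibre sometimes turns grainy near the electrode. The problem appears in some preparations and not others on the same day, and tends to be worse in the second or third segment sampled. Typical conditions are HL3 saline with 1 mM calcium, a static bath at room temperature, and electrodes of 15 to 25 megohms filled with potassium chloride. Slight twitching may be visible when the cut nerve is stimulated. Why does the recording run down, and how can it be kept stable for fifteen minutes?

The likeliest cause is contraction tearing the membrane around the electrode, letting in calcium that turns the fibre grainy. Pin the fillet taut without overstretching, remove the CNS, and confirm the HL3 contains 20 mM magnesium. If twitching persists, lower calcium to 0.4 to 0.6 mM.

Worse results in later segments suggest the preparation is also ageing. Dissect in cold, calcium-free HL3 without touching the muscles, then perfuse fresh saline or exchange it every five minutes, at 18 to 20°C. Record from only one or two fibres per larva.

To distinguish these, hold a fresh fibre unstimulated for fifteen minutes. Stability implicates movement, while rundown suggests dissection damage, saline or manipulator drift. On withdrawal, an offset beyond about 5 mV means you should rechloride the wires and replace the electrode.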